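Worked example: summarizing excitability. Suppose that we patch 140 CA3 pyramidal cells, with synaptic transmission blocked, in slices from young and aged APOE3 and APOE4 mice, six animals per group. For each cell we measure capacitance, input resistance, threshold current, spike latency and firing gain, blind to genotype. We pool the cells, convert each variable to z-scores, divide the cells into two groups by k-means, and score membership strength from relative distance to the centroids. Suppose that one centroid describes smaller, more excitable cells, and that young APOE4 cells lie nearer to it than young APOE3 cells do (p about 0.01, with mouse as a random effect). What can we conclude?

Z-scoring puts the five measurements on a common scale, and k-means places two centroids so as to minimize the squared distances from cells to their nearest centroid. These measurements tend to vary together, because a smaller cell usually has higher input resistance, needs less current and fires sooner. Relative distance to the centroids therefore acts as a continuous index running from large and less excitable to small and more excitable.

The method would return two groups even from a smooth continuum, and another sample would move the boundary. That would matter if we were claiming that CA3 contains exactly two cell types, but we are only comparing positions along an index. The centroids were fitted without genotype labels, and every cell is scored against the same pair. With 140 cells, resampling should shift that shared scale only modestly, and choosing two centroids cannot create a systematic difference between genotypes whose cells have the same properties. Recording was blind, and the random effect accounts for cells from the same mouse.

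We can conclude that CA3 pyramidal cells in young APOE4 mice are shifted toward a smaller, more excitable profile than those in young APOE3 mice, with size inferred from capacitance. Because synaptic transmission was blocked, the difference reflects intrinsic properties. Plot the scores by mouse, with the five original measurements alongside to show the shift in physical units.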